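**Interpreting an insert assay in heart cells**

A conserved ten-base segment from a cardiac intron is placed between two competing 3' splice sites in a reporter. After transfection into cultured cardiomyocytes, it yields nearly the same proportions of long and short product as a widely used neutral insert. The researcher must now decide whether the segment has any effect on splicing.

Record the activity as unresolved, since both inserts may suppress the intron-proximal site. A control picked for lacking exonic enhancers and silencers can still contain an intronic regulator.

Check controls and their junctions for conserved intronic motifs as well. Because some sequences act without a recognizable motif, measure distal / (distal + proximal) in triplicate for six to nine unrelated, equally long controls. Set aside, and report, only those whose motif predicts their observed shift. Judge the segment against the average and spread of the rest, and then against the most suppressive of them.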